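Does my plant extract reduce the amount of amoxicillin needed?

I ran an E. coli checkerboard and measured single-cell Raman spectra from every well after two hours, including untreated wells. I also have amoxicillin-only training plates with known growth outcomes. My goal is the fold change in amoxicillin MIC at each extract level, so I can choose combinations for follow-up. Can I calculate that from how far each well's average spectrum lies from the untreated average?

Your ratios depend on sound MICs, and that distance can misplace them. At borderline amoxicillin doses, cells may change in opposing directions or not at all, so an inhibited well can average out as nearly normal. Linear scoring also misses one side.

Subtract the plate's untreated mean cell by cell, train a radial-kernel support vector machine on untreated versus inhibited training cells, and decide wells by majority vote. Locate each row's flip, then divide the extract-free MIC by that dose. This is unvalidated for mixtures, so inspect extract-only wells and confirm hits by overnight growth.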